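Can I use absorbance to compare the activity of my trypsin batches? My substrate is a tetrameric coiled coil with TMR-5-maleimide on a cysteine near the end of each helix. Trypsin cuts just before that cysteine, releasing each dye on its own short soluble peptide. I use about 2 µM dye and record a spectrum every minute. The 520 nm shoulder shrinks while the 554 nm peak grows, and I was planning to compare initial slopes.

A hasty answer would reject a good assay because it involves short-tethered rhodamines on a helical bundle. The worry with those is that a rigid bundle can keep neighboring dyes from aligning, so loosening it may increase stacking even as the sites separate. That requires the dyes to remain tethered within reach. Yours leave on separate peptides, and at 2 µM they will hardly pair in solution. Loss of the dimer shoulder means cleavage, just as you assumed.

Subtract the buffer blank and plot A554 against time. Run a sample without enzyme to measure drift, and a complete digest to define the endpoint. Express progress as (At − A0)/(Aend − A0), then fit a line to the early linear portion.

Keep the substrate lot, concentration, buffer and temperature the same, and divide each slope by the amount of enzyme added. Check that doubling the enzyme doubles the slope. Report relative activities, since not every cut breaks up a stacked pair. Your spectrophotometer is all you need.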